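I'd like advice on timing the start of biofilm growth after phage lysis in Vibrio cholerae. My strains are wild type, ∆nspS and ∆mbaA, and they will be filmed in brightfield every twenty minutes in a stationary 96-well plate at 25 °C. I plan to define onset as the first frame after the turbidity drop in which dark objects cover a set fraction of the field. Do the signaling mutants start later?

Your clock could be tripped by something else. Norspermidine-signaling mutants form aggregates with at least one lytic phage, whereas wild type does not, and these aggregates need no VPS matrix polysaccharide.

Film phage-treated ∆vpsL, which lacks VPS, through the same run and apply your onset rule to it. If its score stays near zero, proceed unchanged. If it climbs, discard objects above an area that separates its aggregates from wild-type biofilms, using that limit for all strains. Use matrix labeling if no limit works. Assign onset times only when the null never triggers and wild type still does.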